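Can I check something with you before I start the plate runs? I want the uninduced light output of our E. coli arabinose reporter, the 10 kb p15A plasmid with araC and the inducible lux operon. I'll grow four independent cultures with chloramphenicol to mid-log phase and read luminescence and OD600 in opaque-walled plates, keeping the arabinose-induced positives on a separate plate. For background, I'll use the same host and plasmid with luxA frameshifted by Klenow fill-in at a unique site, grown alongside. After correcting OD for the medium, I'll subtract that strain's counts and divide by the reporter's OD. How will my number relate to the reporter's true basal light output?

Your number should be a good estimate of true basal output, in relative light units per OD. Could the frameshift change copy number or burden enough to spoil the blank? The fill-in adds only about four bases to 10 kb and leaves the p15A origin alone, and without arabinose the operon is barely expressed, so losing luciferase saves the cell very little. Besides, without functional LuxA, that strain gives essentially just instrument and medium background, which hardly depends on copy number. Opaque walls and a separate plate for the positives take care of stray light, so what remains after subtraction is the reporter's leak. Go ahead with the runs.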